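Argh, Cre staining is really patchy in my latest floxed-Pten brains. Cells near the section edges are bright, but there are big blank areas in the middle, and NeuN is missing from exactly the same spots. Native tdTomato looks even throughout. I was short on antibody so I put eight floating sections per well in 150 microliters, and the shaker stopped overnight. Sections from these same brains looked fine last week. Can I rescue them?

Yes, very probably. The sections almost certainly stuck together in too little liquid once the shaker stopped, so antibody only reached the exposed edges. Matching NeuN gaps, even tdTomato and last week's good staining all argue against a problem with recombination or fixation.

- Float the sections apart in PBS with a soft brush and wash three times for 10 minutes. If they are mounted in non-hardening medium, soak the coverslips off first.
- Reblock for an hour in 5% normal serum with 0.3% Triton.
- Repeat both primaries at your usual dilution, with two or three sections in 300 to 500 microliters per well of a 24-well plate. Seal it and rock for 24 to 48 hours at 4°C, checking that the sections move freely.
- Wash well and repeat the same secondaries for two hours at room temperature.

Since antibody is short, try two sections first, or run one per well in 150 to 200 microliters in a 48-well plate. If NeuN fills in, do the rest. Patches that stay blank may have dried out, in which case switch to spare sections from the same brains.

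The edges may remain brighter after two rounds, so use rescued sections for identifying positive cells and fresh ones for intensity measurements. Save the diluted primary at 4°C with 0.02% azide, as it can often be reused.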